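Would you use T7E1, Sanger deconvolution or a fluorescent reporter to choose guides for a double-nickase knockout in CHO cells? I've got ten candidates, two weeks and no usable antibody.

I'd use Sanger deconvolution, because it measures editing at the real locus and estimates the frameshift fraction, which matters without an antibody. Test the guides as pairs with the D10A you'll use, and don't drop any on nuclease activity or spacer length alone. A guide that cuts poorly, especially with a high-specificity Cas9, can still work well in a pair, where it only has to nick one strand.

Order primers for a 500 to 700 bp amplicon now and sequence your parental cells, as CHO lines often differ from the reference. Spend the first week building four to six PAM-out pairs with nicks about 40 to 70 bp apart. By day 7, transfect duplicate wells of a 24-well plate with about 500 ng DNA each, including a little GFP plasmid to check delivery. Harvest at 72 hours, keeping some cells growing, and sequence from both ends alongside an untreated control.

Analyse with DECODR or ICE and take the best two pairs forward, ideally above 20 to 30% editing. Run the PCR on a gel too, because double nicking produces large, varied indels that the software can undercount. If fits are poor, send the same DNA for amplicon sequencing.

T7E1 is a reasonable same-day fallback if sequencing is slow, but it ranks good pairs badly. A reporter would eat your fortnight and is more useful for enriching edited cells. When you reach clones, confirm that every allele is disrupted, since CHO copy number varies.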